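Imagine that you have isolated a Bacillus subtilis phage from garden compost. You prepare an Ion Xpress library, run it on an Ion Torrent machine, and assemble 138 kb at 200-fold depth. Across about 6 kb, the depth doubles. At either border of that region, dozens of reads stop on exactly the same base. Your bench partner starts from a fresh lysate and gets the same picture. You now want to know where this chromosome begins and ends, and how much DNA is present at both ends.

We use the reads to find candidates, and then we test those on the DNA itself.

First, confirm that reads bridge the contig ends. Terminal repeats usually collapse into a circle, which the assembler cuts arbitrarily.

Second, at every base, divide the mean coverage of the next 100 bp by that of the previous 100. Look for a local maximum above 1.8, followed by a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome's mean coverage.

Third, count read edges at each position and take the strongest peak near each boundary.

Now, why can't we stop here? The peak and the step come from the same fragments. If the library lacks the tip of the genome, both move inward and still agree. Your partner used the same preparation, so your partner can miss the same tip. In these libraries, a beautiful peak can sit about 75 bases inside the real end, even when the opposite end is exact. That figure rests on little evidence, and the cause is unknown, so you cannot simply add it on or treat it as a ceiling.

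So, fourth, design an outward-facing primer for each end, within the repeat and 150 to 250 bases from the candidate. Sanger-sequence virion DNA directly, well past the prediction.

Fifth, find where the signal roughly halves and an untemplated A appears. Your primer binds both repeat copies. On one, the polymerase reaches the end and adds that A, while on the other it carries on. The base before the A is your terminus.

Sixth, recalculate the repeat length from the two confirmed ends.

If you must report before then, call both positions approximate, warn that either could lie roughly 75 bases further out, and give the length as a likely minimum. Never turn peak width or replicate agreement into an error bar.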